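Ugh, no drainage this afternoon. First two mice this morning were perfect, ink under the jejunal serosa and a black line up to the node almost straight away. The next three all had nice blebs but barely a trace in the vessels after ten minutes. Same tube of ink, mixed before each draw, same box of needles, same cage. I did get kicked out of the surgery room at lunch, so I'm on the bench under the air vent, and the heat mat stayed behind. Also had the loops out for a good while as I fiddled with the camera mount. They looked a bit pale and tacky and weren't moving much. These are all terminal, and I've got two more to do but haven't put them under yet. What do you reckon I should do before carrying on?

Get the heat mat back, or borrow one, and move away from the vent before you put the next mouse under. Most likely the mice got cold and the exposed gut dried out. Pale, tacky, still loops suggest poor perfusion, and cooling slows both peristalsis and lymphatic pumping. Good blebs and this morning's success make the ink or injection unlikely culprits.

Fix and focus the camera on a dummy first, and have the mat and saline warm before induction. Keep the mouse at about 37°C, with a rectal probe if you have one. Bring out just one loop when the syringe is ready, lay it on warm, wet gauze with the mesentery slack, and drip on warm saline every minute or two. Cling film over the loop holds moisture in while you film.

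Do one mouse, checking that the gut is pink and glistening before injecting. If there's no line within a few minutes, check that the breathing isn't slow from overly deep anaesthesia, stroke the bleb gently with a wet swab, and tuck the loop back inside for five to ten minutes before looking again.

If that one still fails, or you can't arrange proper warming, leave whatever remains until you have the surgery room back.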